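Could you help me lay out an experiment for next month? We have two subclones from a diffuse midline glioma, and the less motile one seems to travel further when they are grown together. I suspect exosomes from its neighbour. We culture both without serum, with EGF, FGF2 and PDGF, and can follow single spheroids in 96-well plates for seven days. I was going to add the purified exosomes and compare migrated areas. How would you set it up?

I would build it around a rescue. With three growth factors and their own exosomes available, your recipients might ignore an extra dose even if it is active.

First, find a GW4869 concentration that they tolerate for seven days and that measurably lowers vesicle secretion per cell. Begin around 10–20 µM and expect only partial suppression.

Next, divide the plate four ways, keeping DMSO constant: vehicle with plain liposomes (A), vehicle with exosomes (B), GW4869 with liposomes (C), and GW4869 with exosomes (D). Harvest from donors that have never seen the drug. Dose at 10 µg/mL protein when you plate and at 48-hour intervals, without withdrawing the inhibitor.

Scale each day's area to its initial value and focus on D − C. Where the drug clearly slows migration, (D − C)/(A − C) tells you the share recovered. Repeat independently and test the drug-by-exosome interaction.

Recovery would mean that the neighbour's exosomes can substitute for a reduced supply, though it would not by itself explain your co-cultures. This approach rests on limited culture work with one inhibitor, so confirm it with RAB27A knockdown.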